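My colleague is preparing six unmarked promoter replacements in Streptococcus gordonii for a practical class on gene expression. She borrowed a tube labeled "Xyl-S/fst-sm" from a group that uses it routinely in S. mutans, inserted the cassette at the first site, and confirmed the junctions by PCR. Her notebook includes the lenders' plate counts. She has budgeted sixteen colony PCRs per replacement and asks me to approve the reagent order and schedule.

The usual approach is to borrow the original host's efficiency and add a safety margin, but no modest margin covers complete failure. Cassettes differing at one repressor residue can look identical in S. mutans and differ a thousandfold in S. gordonii, where XylR(A7T) selects and XylR(A7S) barely does. Her label and junction PCR cannot distinguish them.

Before approving, I would have her sequence the repressor, promoter, ribosome binding site, and fst-sm. She should favor A7T but compare variants herself, because that preference rests on one S. gordonii strain. At each site, she should plate dilutions of several clones with and without 1% xylose and divide uninduced by induced CFU/mL to obtain R. She needs at least 1,000, with normal uninduced growth.

For replacement frequency f, the correct fraction is about p = f/(f + 1/R), and ln(0.05)/ln(1 − p) colonies give a 95% chance of success. Assuming f = 0.001, sixteen PCRs are ample at R = 1,000, whereas R near one demands thousands. In that case, she should change variants and test another locus before ordering.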